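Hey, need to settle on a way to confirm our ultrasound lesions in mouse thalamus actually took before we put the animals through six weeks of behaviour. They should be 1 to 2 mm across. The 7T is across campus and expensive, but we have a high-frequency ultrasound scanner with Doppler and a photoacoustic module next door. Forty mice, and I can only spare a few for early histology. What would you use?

I'd use the 7T for one short T2-weighted scan per mouse at about 24 hours. The thalamus lies roughly 3 to 4 mm deep, and through an adult skull, high-frequency Doppler and photoacoustics could easily miss a 1 mm lesion. MRI also tells you whether you hit the right nucleus, and probably costs less than six weeks of behaviour on misses.

Ask for a coronal fast spin echo with about 100 µm in-plane resolution, 0.5 mm slices, TR 2500 to 3500 ms and effective TE 35 to 50 ms. At 15 to 20 minutes per mouse including handling, forty is about two scanner days. Stagger lesioning so that everyone is scanned at the same interval, because oedema changes quickly and inflates early lesion size. Check first that your facility allows animals back after the trip.

Use three or four mice for H&E or Nissl straight after their scans to relate the bright region to actual necrosis. Set inclusion criteria before behaviour starts, give shams the same transport and anaesthesia, and section every brain at the end.

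If that is unaffordable, scan six to eight mice, including a couple of shams, on both systems. Compare Doppler and photoacoustics at 750 and 850 nm before and after treatment, looking for a new flow void or focal blood signal. If blinded calls match MRI, screen the rest next door and send only the doubtful ones across campus. This is much more likely to work if you already have a cranial window or thinned skull.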